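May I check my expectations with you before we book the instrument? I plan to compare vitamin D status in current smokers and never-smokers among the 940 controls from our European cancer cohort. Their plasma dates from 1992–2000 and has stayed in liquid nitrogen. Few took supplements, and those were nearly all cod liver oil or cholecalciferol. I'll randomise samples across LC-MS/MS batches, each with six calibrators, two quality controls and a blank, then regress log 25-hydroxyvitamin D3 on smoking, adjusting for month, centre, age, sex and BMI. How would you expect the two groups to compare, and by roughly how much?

Your comparison depends on D3 representing vitamin D status equally well in both groups. Leaving out D2 would matter if smokers carried several nmol/L more or less of it than never-smokers. However, sunlight, oily fish, cod liver oil and cholecalciferol all supply D3, so D2 should be a small fraction in your participants, and any difference between the groups smaller still.

The age of the plasma is also worth considering, but 25-hydroxyvitamin D3 is very stable in liquid nitrogen. Losses would have to differ by smoking status to distort the comparison, and there is no good reason why they should. Your adjustments cover the main confounders, including BMI, which could otherwise hide part of the gap because smokers tend to be leaner.

I would expect current smokers to have lower concentrations, by roughly 5–15% after adjustment. My best rough estimate is 10%, or about 5 nmol/L if never-smokers average 50–60 nmol/L, corresponding to a natural-log coefficient near −0.1. The distributions will overlap heavily, but a few hundred people per group should be enough to detect a gap of that size. Some of it may reflect diet and outdoor activity as well as smoking itself. I would go ahead and book the instrument.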